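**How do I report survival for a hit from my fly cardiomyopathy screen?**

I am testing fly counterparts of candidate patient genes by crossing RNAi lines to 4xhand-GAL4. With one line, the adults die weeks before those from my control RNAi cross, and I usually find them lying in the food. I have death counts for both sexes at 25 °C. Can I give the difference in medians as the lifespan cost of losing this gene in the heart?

**Best answer**

Look at their wings first. The hand gene is also expressed in the wing hearts, which pump hemolymph through the wings. This is probably why knockdown with your driver can leave blisters and tears, which may trap flies in food. Your control has normal wings and cannot correct for that. For Stim or Orai, expect the deficit to be inflated about 2.5-fold, though that factor won't transfer to your gene.

If you see damage, repeat the assay:

1. On eclosion day, separate the sexes, record wing defects, and cut both wings off every fly under brief CO₂. Include controls and normal-looking knockdowns.
2. Keep up to ten per vial at 25 °C, scoring deaths and changing food every three days. Use at least three independent cohorts of about 30 per genotype.
3. For each cohort, report the wingless control Kaplan–Meier median minus the wingless knockdown median.
4. Cross-check with tinC-GAL4, which spares the wings.

Trapping is unproven, but running winged groups alongside will show how much the wings add to your deficit.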